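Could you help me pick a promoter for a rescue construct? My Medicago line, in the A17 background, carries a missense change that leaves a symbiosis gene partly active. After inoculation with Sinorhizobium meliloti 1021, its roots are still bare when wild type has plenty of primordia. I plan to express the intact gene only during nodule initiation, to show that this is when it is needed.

Hold off cloning until you have tried a better partner. Because 1021 suits A17 poorly, it can make a partly active allele seem to fail at initiation and conceal a later requirement, even with punctual controls.

Run mutant and wild type side by side with matched doses of either 1021 or S. medicae WSM419. Tally primordia, white nodules and pink nodules near days 4, 10 and 18, and check whether the genotype difference depends on strain. Choose a promoter covering the defects common to both. If WSM419 restores initiation but pink nodules remain scarce, expression should extend into maturation.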